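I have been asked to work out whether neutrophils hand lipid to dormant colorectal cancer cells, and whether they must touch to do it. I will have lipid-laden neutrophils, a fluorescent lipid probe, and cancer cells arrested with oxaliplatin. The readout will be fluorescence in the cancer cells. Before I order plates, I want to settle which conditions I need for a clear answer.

The natural first move is a 0.4 µm insert, with dark recipients meaning no transfer at a distance. I can't rely on that reading. These cells can take up label from neutrophil conditioned medium while showing none across the insert. The evidence is only qualitative and only for this pair, but this is the pair I have.

So I need unfiltered medium from labeled, washed donors alongside the inserts. That arm could fool me too, since neutrophils die quickly and might shed dye or debris. I'll give other recipients the final wash and probe-only medium, and I'll check donor viability. If the wash labels cells, I fix carryover first, though a clean wash won't exclude later leakage.

If the formats disagree, I'll split one batch of medium and pass half through the insert's membrane material at 0.4 µm, matching volumes and times. Probe-only medium gets the same split. Large vesicles are a tempting explanation, but that is speculation.

Growth won't settle it, because reactivation may still occur across an insert. I'll order for both formats and confirm any transfer with isotope-labeled fatty acid.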